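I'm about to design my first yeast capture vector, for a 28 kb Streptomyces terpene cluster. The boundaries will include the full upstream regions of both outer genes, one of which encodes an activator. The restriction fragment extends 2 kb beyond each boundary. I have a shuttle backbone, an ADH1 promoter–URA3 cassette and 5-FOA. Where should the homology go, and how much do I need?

Clipping the activator's promoter could silence the cluster, but your boundaries already prevent that.

Pay attention instead to letting a position decide a length. If you put a recognition element in a cramped site, you inherit that site's size limit, whether or not the element still works well at that size.

The tempting site here is between promoter and URA3, where about 130 bp is the ceiling. That means hooks of around 50 bp, which sometimes capture nothing, probably because recombination is inefficient. You could lose weeks blaming your spheroplasts.

The ceiling doesn't apply outside the cassette, so use about 1 kb per side and put it there. Build backbone, left arm, promoter, cut site, URA3, right arm, backbone, keeping the arms in their genomic orientation. The cut site belongs in a short linker and must be unique. Once it is cut, simple reclosure brings back URA3 expression and 5-FOA kills the cell, while recombination through both arms discards the cassette. Success rates aren't well established, so select for your backbone marker with 1 mg/ml 5-FOA, and check even a handful of colonies by PCR at both ends and the centre.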